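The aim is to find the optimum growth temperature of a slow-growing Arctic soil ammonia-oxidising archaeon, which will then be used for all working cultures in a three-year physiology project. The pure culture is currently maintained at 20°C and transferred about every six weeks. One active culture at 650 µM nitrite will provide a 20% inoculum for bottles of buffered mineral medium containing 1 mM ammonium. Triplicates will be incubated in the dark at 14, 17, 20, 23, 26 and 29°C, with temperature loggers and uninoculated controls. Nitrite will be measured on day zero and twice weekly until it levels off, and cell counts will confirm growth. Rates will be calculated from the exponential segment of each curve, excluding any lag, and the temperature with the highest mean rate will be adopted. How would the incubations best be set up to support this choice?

A 20% inoculum at 650 µM brings about 130 µM nitrite into each bottle, and the ammonium will let that rise to roughly 1,000. The starting nitrite is easy to account for, since I measure it on day zero. Loggers will catch incubator errors, uninoculated bottles will reveal evaporation or abiotic changes, and twice-weekly sampling should resolve a culture this slow.

Those numbers also tell me how little growth I will see. If cells increase in proportion to nitrite, they can multiply about eightfold, which is three doublings, and the exponential segment will cover fewer. Every bottle therefore yields its rate while a substantial share of its enzymes, ribosomes and membrane lipids are still those made at 20°C. Only the 20°C bottles are being measured at a temperature to which they are already adjusted.

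Could that change the winner? At 26 or 29°C, inherited enzymes may run faster and support a couple of divisions even if the cells cannot replace heat-damaged components quickly enough to continue indefinitely. Nitrite would rise steeply, counts would confirm growth, and triplicates would agree. Excluding the lag would not help, because the misleading part would be the fast segment itself. Conversely, a temperature requiring long acclimation could look worse than it is. Since growth falls away sharply above the optimum, the costly mistake is adopting a temperature at which my working cultures fade after several transfers.

I do not know that this organism behaves that way, but one passage cannot tell me, and a few extra months is a fair price for a three-year choice. A much smaller inoculum would add generations, though it risks long lags or failed cultures.

I will set up the six temperatures as planned, then transfer each growing bottle at its own temperature, at about 650 µM nitrite, through at least three further passages, adding about seven doublings. I will adopt the temperature with the highest rate that holds over the last two passages, keeping the stock at 20°C until then.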